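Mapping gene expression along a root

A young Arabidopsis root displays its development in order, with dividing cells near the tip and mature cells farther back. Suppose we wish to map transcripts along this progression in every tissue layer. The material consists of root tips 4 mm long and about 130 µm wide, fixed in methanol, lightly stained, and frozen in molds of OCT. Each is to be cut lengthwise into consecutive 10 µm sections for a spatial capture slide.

Cut the supporting surface first, then place the root on it. Freeze plain OCT on the cryostat chuck, section it flat, lock the head angle, and mark the chuck's rotation. Free the cold root from its old OCT and lay it on this bed, touching throughout. Cover it with chilled OCT and freeze immediately without melting the bed. Retract the head, reseat the chuck at its mark, let the temperature settle, and collect from the first trace of tissue.

The root now lies in the cutting plane. Aligning a molded block cannot ensure this, because the root may have frozen at a slant inside it. For diameter d, length L, tilt θ and section thickness t, expect about (d − L tan θ)/t full-length sections. Our root gives 13 when level, six at 1°, and none at 2°.

Re-embedding matters most when a nearly complete series is required. Evidence that it spares RNA is limited and does not cover unfixed tissue, so first compare RNA integrity in spare roots prepared both ways.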